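To measure how hard yeast's proton pump works, we isolate membranes and follow their consumption of ATP. It's convenient to freeze them first, but frozen storage costs pump activity, even in glycerol. Other enzymes keep supplying a signal, so the assay can look healthy while telling us little about the pump.

Now take virophages, small viruses that depend on a giant virus infecting a marine microbe. One kind reportedly loses its infectivity when frozen as free particles, for unknown reasons. In both cases, a customary change of temperature leaves you with material that no longer does its job.

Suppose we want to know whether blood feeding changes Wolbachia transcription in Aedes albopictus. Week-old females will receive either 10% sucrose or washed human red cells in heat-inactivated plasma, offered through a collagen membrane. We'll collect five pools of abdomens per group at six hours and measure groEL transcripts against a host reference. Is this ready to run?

Look at what is standing in for the natural material: something that has been through a temperature treatment. Components differ in what they can survive, so the delicate activities drop out while the bulk seems unchanged.

Our plasma corresponds to the stored membranes, and the mosquito is the assay. The females will engorge, but any response needing a heat-sensitive ingredient will be underestimated. We could declare Wolbachia indifferent to blood without ever offering intact blood. Here the damage comes from heat, so promptly frozen plasma remains acceptable.

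The plan needs another group, because heat inactivation is itself a treatment. In this species it changes hundreds of host genes at six hours and removes the rise in Wolbachia transcripts, though the evidence covers only one population. Split each donor's plasma, hold half at 56°C for 30 minutes, and leave half unheated. Mix each 1:1 with the same washed cells, feed both alongside sucrose, and base any claim about blood on unheated versus sugar.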